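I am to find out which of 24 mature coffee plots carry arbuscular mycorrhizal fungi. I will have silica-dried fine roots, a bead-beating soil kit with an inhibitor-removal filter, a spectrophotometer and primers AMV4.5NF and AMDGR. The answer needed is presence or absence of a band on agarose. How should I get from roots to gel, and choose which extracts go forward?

The choosing needs thought, since whatever I reject will never get to prove me wrong. If I demand a trait that only ordinary good samples have, I will lose the odd good ones as a group.

This happens when cell clones are counted by sequencing. A strict requirement that reads match the reference genome can erase even the dominant clone, possibly because its DNA differs locally from the reference.

My version would be demanding an A260/280 of 1.8. Phenolic-rich roots yield material that absorbs ultraviolet light without necessarily stopping polymerase once diluted. I would predict blank lanes and spend my roots replacing usable DNA.

The evidence is narrow, but coffee extracts from this kind of kit give the band at A260/280 near 1.1 and A260/230 near 0.3. CTAB extracts can look slightly better and give nothing. So I will trust the method and a trial PCR.

I will extract about 250 mg, dilute each prep by its reading divided by 20, inflated though that probably is, and put 2 µL into 25 µL for 35 cycles. A distinct band near 300 bp with a blank no-template control passes. Failures get more template, less template and a spiked reaction before any re-extraction.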